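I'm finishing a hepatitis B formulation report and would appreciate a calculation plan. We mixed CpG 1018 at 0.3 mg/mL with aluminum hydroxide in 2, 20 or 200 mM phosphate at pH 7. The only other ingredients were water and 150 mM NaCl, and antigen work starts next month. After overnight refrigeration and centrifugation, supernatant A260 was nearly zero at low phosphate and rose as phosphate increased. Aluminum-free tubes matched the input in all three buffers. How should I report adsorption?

Your ingredient list contains no detergent, and there is no antigen stock to carry any in. You can therefore treat the missing CpG as adsorbed in the usual way.

Partial loss with a negatively charged adjuvant deserves suspicion when LDAO is present. Around 0.05% can remove unbound CpG, apparently by precipitation, even from clear saline at pH 7, and it affects aluminum-free controls as well. That explanation cannot apply to your tubes, and your controls already show full recovery.

1. Subtract the matching CpG-free blank from each reading. Use readings within the instrument's linear range.
2. Calculate CpG in mg/mL as A260/(25.6 × path length in cm), then multiply by any dilution factor.
3. Calculate bound fraction as 1 − (supernatant concentration/control concentration), using the aluminum-free control at the same phosphate level.
4. For loading, divide the difference between control and supernatant concentrations by the adjuvant concentration. State whether that mass refers to aluminum or the whole adjuvant.
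5. Plot the mean bound fraction and replicate spread against phosphate. Where the supernatant is below your quantitation limit, report binding as a lower bound.
6. Compare the trend with the adjuvant's zeta potential in each buffer without CpG. Aluminum hydroxide is positive at low phosphate and becomes negative at high phosphate, so declining adsorption is what you should expect.

Go ahead and report that phosphate reduces CpG adsorption, giving the pH, salt and incubation conditions. These data need no additional recovery controls.

If a later antigen stock brings in LDAO, compare aluminum-free recovery with and without the detergent at that stage. The evidence for its effect is limited and laboratories have had mixed results, so it would need checking in that formulation.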